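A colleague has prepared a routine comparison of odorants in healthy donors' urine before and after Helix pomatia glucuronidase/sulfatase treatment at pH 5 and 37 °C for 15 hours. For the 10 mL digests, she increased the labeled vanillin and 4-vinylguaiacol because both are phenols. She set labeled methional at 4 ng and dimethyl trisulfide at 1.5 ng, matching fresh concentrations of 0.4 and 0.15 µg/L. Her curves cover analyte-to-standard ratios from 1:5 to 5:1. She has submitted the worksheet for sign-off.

The two sulfur spikes should be changed before this runs. Functional groups are a poor guide to what this treatment yields, and both compounds typically rise by an order of magnitude despite lacking an obvious conjugation site. An ordinary digest would land near 11:1 for methional and 16:1 for dimethyl trisulfide, well beyond her top calibrator.

She should multiply fresh concentration by urine volume and then by the expected rise, giving 44 ng of methional standard and 24 ng of trisulfide standard. The same calculation applies to vanillin at roughly tenfold and 4-vinylguaiacol at roughly 25-fold. These amounts belong in a dedicated mixture added once incubation ends.

Support for the factors is slim, particularly for 4-vinylguaiacol, and donors vary widely. She should therefore test several individual samples, bring the ratios close to 1:1, look for new coelution and budget for repeats. Unexpected gains call for no-enzyme, enzyme-only and azide controls. Her write-up should attribute the sulfur increases to release or formation during treatment, without assigning a precursor.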